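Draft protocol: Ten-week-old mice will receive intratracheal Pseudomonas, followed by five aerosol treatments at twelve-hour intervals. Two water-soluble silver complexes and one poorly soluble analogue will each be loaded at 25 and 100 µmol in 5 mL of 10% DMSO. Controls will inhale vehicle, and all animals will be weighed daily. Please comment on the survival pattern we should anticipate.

Comments: One control is being asked to represent the solvent's contribution to six treatments. It can do so only if solvent and drug effects simply add, and any departure from that will masquerade as drug performance.

Here the soluble complexes may look worse at 100 µmol than at 25, and be wrongly dropped. Even when all groups receive it, 10% DMSO appears to take away most or all of such compounds' high-dose protection. The effect is unexplained and its size uncertain, so amend the design:

1. Prepare both soluble complexes in sterile water.
2. Give the analogue the minimum DMSO that keeps 100 µmol dissolved.
3. Run a simultaneous infected sham for each vehicle.
4. Use DMSO versions of the soluble complexes solely as bridging arms, ideally at both doses.
5. Compare benefits over matching shams, and rank only within vehicles if bridging reveals a difference.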